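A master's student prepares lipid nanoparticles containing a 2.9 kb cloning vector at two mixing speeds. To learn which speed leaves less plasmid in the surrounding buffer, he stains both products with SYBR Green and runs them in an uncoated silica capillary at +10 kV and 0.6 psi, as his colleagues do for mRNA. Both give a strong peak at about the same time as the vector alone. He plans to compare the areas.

**Does the matching time identify that peak as free plasmid?**

No. Intact particles also become fluorescent and arrive with plasmid under these conditions, inflating the area. The settings resolve free mRNA, but that success does not carry over to DNA.

**What should he change?**

He should apply a neutral coating to suppress electroosmotic flow and switch to roughly −10 kV, keeping 0.6 psi forward pressure.

**Which peak should he then measure?**

He should measure the early one, well ahead of the particles, after confirming that it grows in proportion to added vector.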